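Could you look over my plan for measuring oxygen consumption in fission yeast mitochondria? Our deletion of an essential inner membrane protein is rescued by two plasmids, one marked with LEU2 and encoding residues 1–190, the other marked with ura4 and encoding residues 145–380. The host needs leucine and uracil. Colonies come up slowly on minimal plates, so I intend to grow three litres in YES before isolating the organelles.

Replace YES with EMM lacking leucine and uracil, from the first plate through all three litres. Your inserts have 46 codons in common, which could recombine into an intact gene. Those cells would survive on one plasmid, outgrow the rest and make respiration look too normal. Demanding both markers should remove most of them, whereas a single unselected night may let full-length protein return. This precaution rests on limited budding yeast experience, so immunoblot each preparation for both pieces beside a full-length control, and discard any showing the intact protein.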